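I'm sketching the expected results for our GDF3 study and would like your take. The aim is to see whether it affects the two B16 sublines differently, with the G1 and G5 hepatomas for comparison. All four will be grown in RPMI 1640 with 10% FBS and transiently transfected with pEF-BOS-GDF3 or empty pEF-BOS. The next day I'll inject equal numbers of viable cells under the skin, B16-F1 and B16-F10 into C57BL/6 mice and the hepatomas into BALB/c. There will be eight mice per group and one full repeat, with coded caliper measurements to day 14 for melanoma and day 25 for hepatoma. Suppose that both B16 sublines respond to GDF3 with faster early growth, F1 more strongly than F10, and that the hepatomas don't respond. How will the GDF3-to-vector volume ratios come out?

Let's draw log volume against time, with a GDF3 curve and a vector curve for each line. Taking the ratio within each line largely removes differences in baseline growth and host strain, leaving whatever advantage GDF3 provided.

First we should ask whether plasmid delivery could scramble the order. Each ratio reflects both responsiveness and how much GDF3 is made, and the empty vector doesn't correct for that. To reverse the melanoma ranking, though, F10 would need a delivery advantage large enough to outweigh F1's stronger response. If F1's response were twice as strong, that would take roughly twice the effective delivery. These are closely related, readily transfected sublines handled in the same way, so a gap that large is unlikely. The hepatomas could differ more in uptake, but nonresponding cells give a ratio of one at any efficiency. A GDF3 blot on leftover cells from each injection would document that all four expressed it.

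Next, we know that transient expression will mostly fade within about a week. That would matter if we needed a sustained difference in growth rate, but we are supposing an early effect and measuring size. A head start persists after the plasmid has gone. For example, one extra early doubling leaves a tumour twice as large while both groups grow exponentially. Slowing in large tumours may narrow the gap by day 14, but is unlikely to erase it.

So we should sketch F1 with the highest GDF3-to-vector ratio, F10 with a smaller ratio still above one, and G1 and G5 near one through day 25. The melanoma ratios should be largely established by the time tumours are measurable, then hold roughly steady or ease down a little, giving nearly parallel log curves. Your assumptions fix that order, while the actual fold differences depend on the size of the early boost.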